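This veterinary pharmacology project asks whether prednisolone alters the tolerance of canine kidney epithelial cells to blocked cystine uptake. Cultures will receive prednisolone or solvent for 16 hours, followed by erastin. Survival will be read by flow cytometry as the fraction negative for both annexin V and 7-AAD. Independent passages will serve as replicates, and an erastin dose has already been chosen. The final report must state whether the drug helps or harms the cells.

Rationale. A glucocorticoid can increase death early and reduce it hours later. The likely explanation is that glutathione loss is eventually outweighed by receptor-dependent ferritin induction, which restricts the iron available for lipid peroxidation. One endpoint would capture only one phase, and an area under the curve could cancel the two.

Primary analysis. We will harvest from the onset of death until control death is extensive, including 16 and 24 hours. For each passage and harvest, we will compute R = survival with prednisolone and erastin / survival with solvent and erastin. We will test the treatment-by-time interaction with passage as a block. Reversal will require an interaction plus confidence intervals placing R below 1 early and above 1 late.

Supporting measurements. Glutathione, ferritin heavy chain and labile iron will be assayed in both phases, including in prednisolone-only wells. LDH release and C11-BODIPY oxidation will check any late benefit.

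Limits. Reversal is documented for dexamethasone in a single human line and may not occur here. Because the iron link is correlative, any protection will be retested after ferritin knockdown.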